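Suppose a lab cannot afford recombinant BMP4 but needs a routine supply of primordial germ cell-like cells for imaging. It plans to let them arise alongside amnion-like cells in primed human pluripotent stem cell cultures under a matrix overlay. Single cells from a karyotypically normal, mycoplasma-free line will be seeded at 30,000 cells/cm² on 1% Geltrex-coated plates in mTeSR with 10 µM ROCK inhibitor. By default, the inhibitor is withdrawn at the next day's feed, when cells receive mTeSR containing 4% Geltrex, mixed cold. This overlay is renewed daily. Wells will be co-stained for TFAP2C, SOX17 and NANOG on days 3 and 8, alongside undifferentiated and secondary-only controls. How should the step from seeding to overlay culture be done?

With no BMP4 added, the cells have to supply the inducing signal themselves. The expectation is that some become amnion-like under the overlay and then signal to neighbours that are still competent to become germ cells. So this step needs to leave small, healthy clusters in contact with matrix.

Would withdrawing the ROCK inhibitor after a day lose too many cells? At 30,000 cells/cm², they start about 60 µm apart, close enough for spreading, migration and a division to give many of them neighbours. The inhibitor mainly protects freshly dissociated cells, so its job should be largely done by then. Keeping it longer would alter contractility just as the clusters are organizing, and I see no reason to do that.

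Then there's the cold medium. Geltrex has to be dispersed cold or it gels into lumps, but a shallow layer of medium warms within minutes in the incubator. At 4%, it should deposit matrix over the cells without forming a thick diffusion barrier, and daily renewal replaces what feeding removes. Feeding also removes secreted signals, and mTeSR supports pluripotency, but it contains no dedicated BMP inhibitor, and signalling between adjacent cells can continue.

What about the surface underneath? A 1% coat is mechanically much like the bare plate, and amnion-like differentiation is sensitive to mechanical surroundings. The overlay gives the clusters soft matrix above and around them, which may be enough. But that matrix is absent for the whole first day, just when the cells are finding neighbours and organizing. Does it matter that they settle into colonies before they meet it? It could, since I need some cells to turn amnion-like while others can still answer their signal. And there's no need to wait for inhibitor withdrawal, because Geltrex and inhibitor can go in the same medium.

I could argue for either an earlier or a later start, so here I have to rely on a finding from limited experiments on this culture, which no argument would supply. Germ cell-like cells tend to appear when the overlay goes on within hours of seeding, and a thin coat is sufficient. Waiting a full day usually leaves epiblast-like or amniotic cysts without them, for reasons that remain unclear.

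So I'd bring the overlay forward. About 2 hours after seeding, gently switch to mTeSR with cold-mixed 4% Geltrex and 10 µM inhibitor. Drop the inhibitor at the 24-hour feed and keep renewing the overlay daily. To confirm the effect in this line, I'd give a few wells on the first plate their initial overlay at 24 hours and compare triple-positive fractions on day 3.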